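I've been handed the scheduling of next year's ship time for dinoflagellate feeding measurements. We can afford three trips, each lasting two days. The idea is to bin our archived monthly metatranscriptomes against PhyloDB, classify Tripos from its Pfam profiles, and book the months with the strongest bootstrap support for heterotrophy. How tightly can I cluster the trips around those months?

That support would come entirely from reshuffling data inside one analysis. Whatever the analysis gets consistently wrong survives every reshuffle, so fine distinctions look better founded than they are. I remember that fluorescence assays of vesicle fusion can replicate well, then give quite another signal when the probes change sides, possibly because dyes can move without fusion.

My unswapped element is PhyloDB. A bin can only gather transcripts resembling its reference, and omissions probably look like genes turned off. A heterotrophic month might therefore disappear under another database, and I'd have spent all our ship time on it. I can't tell beforehand which database is closer to the truth.

So the booking waits until I've tested whether the reference is deciding the calls. I'll rebin against EukProt with identical settings, keep profiles above 800 expressed Pfams, and line up the monthly calls, separating disagreement from insufficient data. For each bin I'll also compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy. If both databases and the pathways indicate one window, I'll put two trips inside it and one outside. Otherwise I'll spread them across disputed and agreed months.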